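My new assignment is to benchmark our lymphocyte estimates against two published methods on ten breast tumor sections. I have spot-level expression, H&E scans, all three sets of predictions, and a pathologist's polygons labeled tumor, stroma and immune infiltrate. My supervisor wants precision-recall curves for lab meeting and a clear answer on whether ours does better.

Polygons like these come from someone scanning a slide and outlining what stands out, without grading every spot. Entire dense infiltrates can go undrawn. Even renaming my target "immune-rich regions" would leave a method losing points for discovering one.

That means auditing before plotting, including on sections with no immune polygons. I'll view expression-only estimates next to an image-based lymphocyte classifier and look for shared hotspots outside the immune polygons. Then I'll pool, across all three methods, unmarked spots exceeding their slide's Q3 + 1.5 × IQR. Alongside them go a matching number of random other spots and some annotated positives. A second pathologist, blinded to group and prediction, will call each shuffled crop low, middle or high, coded 1 to 3.

Candidates that resemble the positives and exceed the random spots by a one-sided rank-sum test would signal undrawn infiltrates. Evidence on how often this happens is thin, so I must check our own slides. If nobody can review them, I'll flag suspect sections and also report curves excluding disputed spots, without relabeling anything.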